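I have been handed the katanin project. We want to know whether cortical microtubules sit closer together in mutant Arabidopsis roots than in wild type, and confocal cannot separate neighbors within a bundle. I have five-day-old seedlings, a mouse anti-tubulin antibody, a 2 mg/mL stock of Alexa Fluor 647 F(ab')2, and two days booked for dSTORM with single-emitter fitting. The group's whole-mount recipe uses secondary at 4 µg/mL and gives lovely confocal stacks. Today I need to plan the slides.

The natural first move is to reuse that recipe, since dense labeling should sample filaments well. But the wall restricts TIRF, so I must illuminate deeper, exciting out-of-focus dye on top of autofluorescence. Some dyes are always on, and crowded bundles will give overlapping blinks. I could reconstruct no filaments at all. What matters most is using far less secondary.

1. I will fix, digest the walls lightly, and quench with 1 mg/mL sodium borohydride for 20 minutes.

2. I will hold the primary near 1 µg/mL.

3. I will start the secondary at 0.04 µg/mL (1:50,000), with parallel roots at 0.02, 0.1 and 0.4. Each gets three hours at 37°C, washing and postfixation.

4. With drift beads in view and illumination just below the critical angle, I will record 20,000-30,000 frames at about 20 Hz, keeping blinks two to three frames long.

5. For each condition I will calculate σ² = (s² + a²/12)/N + 8πs⁴b²/(a²N²). Here s is the point spread function's standard deviation, a is pixel size, N is photons per event, and b is background noise in photons per pixel. The last term stays because it can dominate in tissue.

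6. I will take the smallest σ that leaves filaments continuous, probably at 0.04-0.1 µg/mL. Haze means diluting further, while clean blinks along broken filaments suggest overdilution or damage.

Then I will align about 30 isolated, point-like clusters and compare their full width at half maximum with 2.35σ. Both could reach about 40 nm. Single microtubules should look 50-60 nm wide, with neighbors about 70 nm apart separable. Freeze shattering could sharpen things, but it can break the network I want to measure, so the roots stay whole.

Support for these amounts is thin and other labs' results are mixed, so my own series gets the final say.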